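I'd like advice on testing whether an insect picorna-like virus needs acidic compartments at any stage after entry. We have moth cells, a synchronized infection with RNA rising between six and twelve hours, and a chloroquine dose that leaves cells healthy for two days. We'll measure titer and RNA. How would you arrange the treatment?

Toxicity is the usual fear, but your dose is tolerated for longer than you need.

Think instead about covering many stages with one treatment. A challenge that is no longer new often achieves less. People repeating a social stress test can stop ruminating afterwards, possibly through familiarity, although their pulse still climbs.

With chloroquine present throughout, your later stages would only be tested in already exposed cells, and you could overlook a requirement. That's a suspicion here, but one picornavirus gives normal yields under continuous ammonium chloride and much lower ones when dosing begins during exponential growth.

Continuous treatment alone therefore can't justify a negative answer. Start the same dose in separate cultures after entry and at four, six, eight, ten, twelve and fourteen hours. Give controls matching medium changes, harvest everything together on the plateau, and calculate log10(treated/control) for each start.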